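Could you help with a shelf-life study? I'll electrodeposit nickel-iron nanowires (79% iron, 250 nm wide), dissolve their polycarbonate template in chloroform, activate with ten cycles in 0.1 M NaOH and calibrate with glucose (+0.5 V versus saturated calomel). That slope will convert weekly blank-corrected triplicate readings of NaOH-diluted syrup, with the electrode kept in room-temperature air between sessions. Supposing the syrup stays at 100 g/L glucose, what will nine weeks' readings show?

Let's write down what we actually calculate each week. The reported concentration is 100 g/L multiplied by that day's sensitivity and divided by the original sensitivity. A flat result therefore requires the electrode to hold its slope for nine weeks.

That slope depends on accessible nickel sites cycling between hydroxide and oxyhydroxide. Our wires are 79% iron, have a large exposed area, and will repeatedly go from alkali to humid room air. Iron-rich oxide can thicken, the activated hydroxide can dry and age, and any residual NaOH will form carbonate. These changes tend to reduce the number of working sites or hinder charge transfer. Passivation may protect the wire cores, and polarising in alkali may restore some activity, but catalysis happens in the outer few nanometres, so intact wires can still lose sensitivity.

How much would matter? A loss of just 1% a week gives about 91 g/L by week nine, already enough to suggest spoilage. For this surface stored unprotected, a cumulative loss of that size or of some tens of percent is plausible as a rough estimate. Blank correction removes background current without correcting the slope, and all three replicates share the error.

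We could also lose glucose by leaving it in NaOH, where it isomerises and slowly degrades. That should be minor over a few minutes at room temperature, so we simply dilute just before measuring.

We should expect readings that start near 100 g/L and most likely drift downward, perhaps after an initial plateau, even though the syrup is unchanged. The size and timing of that drift can only be found by measurement. At each session we should reactivate to a stable voltammogram and recalibrate with fresh glucose, or use standard additions. The syrup should then read about 100 g/L throughout, while the weekly slopes tell us the electrode's own shelf life.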